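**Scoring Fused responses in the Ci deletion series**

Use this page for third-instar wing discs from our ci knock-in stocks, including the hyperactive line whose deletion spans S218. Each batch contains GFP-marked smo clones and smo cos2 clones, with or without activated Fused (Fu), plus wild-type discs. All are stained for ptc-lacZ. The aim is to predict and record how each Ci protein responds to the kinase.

Without Cos2, Fu strongly stimulates intact Ci but fails to stimulate, and often inhibits, Ci missing a site cluster.

1. List lost Fu sites first, because retained sites alone mislead. Predict no rise without Cos2 for the S218 deletion, however strongly it responds with Cos2.
2. Divide clone signal by same-batch wild-type border signal, then subtract activity without Fu from activity with it. Test two-sided to catch decreases.
3. Compare both backgrounds, because evidence for reversal is limited.
4. Confirm that wild-type Ci rises without Cos2, which verifies the kinase.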